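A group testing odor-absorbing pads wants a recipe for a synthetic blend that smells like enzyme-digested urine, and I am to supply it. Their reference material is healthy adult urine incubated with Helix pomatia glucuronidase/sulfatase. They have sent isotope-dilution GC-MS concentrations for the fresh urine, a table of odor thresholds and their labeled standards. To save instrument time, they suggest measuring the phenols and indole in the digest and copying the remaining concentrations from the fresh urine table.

Odorants can increase tenfold or more in these digests even when they offer no obvious place for conjugation. Copying the fresh values could leave my blend with around a tenth of the methional, a fifteenth of the dimethyl trisulfide and a thirtieth of the β-damascenone it needs. All three are potent, so the smell could be wrong.

I therefore have to measure them in the digest, with enough standard to stay within calibration. For each label I will multiply the fresh concentration by the urine volume and then by 10, 15 or 30, respectively. Indole and guaiacol need factors in the hundreds. This dedicated mixture goes in after incubation.

Those factors are too weakly supported to go straight into a recipe. I will check them on a few separate urines, aim for equal analyte and label, and repeat anything outside 1:5 to 5:1. Only then will I divide concentrations by odor thresholds to choose ingredients, blend them at their measured levels and have the group smell the result against its reference.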